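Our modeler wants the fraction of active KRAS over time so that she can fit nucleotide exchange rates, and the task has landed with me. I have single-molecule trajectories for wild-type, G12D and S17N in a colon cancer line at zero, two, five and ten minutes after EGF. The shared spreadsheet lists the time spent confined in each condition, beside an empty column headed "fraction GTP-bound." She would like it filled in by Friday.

If I simply rescale confinement, I may tell her that S17N is the most active variant, and her rates will inherit the error. Any slow partner can confine KRAS. Following EGF, SOS1 spends about double the share of time trapped that BRAF does, so a mutant stuck on SOS1 can probably beat both G12D and wild-type while staying inactive.

That column must therefore come from GTP pull-downs at the same four times. Confinement should enter her model as a separate, approximate output:

Trapped fraction ≈ p(free)f(free) + p(SOS1)f(SOS1) + p(effector)f(effector).

Her model supplies the occupancies, p. I will estimate the trapped fractions, f, by tracking SOS1 and BRAF on the same EGF schedule, with receptor-inhibited wild-type approximating the free state. Wild-type and G12D confinement should still broadly follow loading, which gives me a consistency check.

I must also warn her that labs disagree about the S17N effect and that the SOS1 explanation rests on correlation. Before we trust that term, I will check colocalization in our line and see whether SOS1 depletion reduces confinement.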